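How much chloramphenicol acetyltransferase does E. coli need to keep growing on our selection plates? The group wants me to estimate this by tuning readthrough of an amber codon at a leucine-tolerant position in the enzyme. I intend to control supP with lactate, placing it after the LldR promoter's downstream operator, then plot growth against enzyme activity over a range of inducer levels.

Most people would butt the tRNA against the operator, expecting RNase P to handle the extra RNA like any leader. Yet this fusion is known to be capable of killing supP activity outright, which would leave me no range of enzyme levels to plot. What brings suppression back in actual use is a hammerhead ribozyme between the two. A native leader there has no such standing. I'll design the hammerhead's 5′ arm to pair with the start of supP, set cleavage directly before the tRNA's first base, and titrate with that construct.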